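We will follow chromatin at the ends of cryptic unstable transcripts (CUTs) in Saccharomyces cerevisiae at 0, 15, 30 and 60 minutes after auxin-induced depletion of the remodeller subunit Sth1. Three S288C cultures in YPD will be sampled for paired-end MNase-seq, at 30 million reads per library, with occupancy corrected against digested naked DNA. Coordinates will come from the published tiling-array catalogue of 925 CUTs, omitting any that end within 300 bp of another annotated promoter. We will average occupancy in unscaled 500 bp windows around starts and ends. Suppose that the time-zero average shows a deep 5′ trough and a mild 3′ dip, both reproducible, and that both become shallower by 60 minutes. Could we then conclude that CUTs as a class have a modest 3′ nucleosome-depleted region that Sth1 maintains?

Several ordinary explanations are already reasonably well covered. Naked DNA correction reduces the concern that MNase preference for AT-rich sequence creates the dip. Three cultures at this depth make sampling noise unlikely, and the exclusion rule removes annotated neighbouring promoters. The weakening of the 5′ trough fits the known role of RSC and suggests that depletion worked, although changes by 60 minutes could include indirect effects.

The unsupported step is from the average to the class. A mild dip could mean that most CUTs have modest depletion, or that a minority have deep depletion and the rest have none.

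Sorting loci by dip depth could expose such a minority, but would not say whether they were unusual CUTs or another kind of transcript. That requires evidence independent of chromatin. CUTs accumulate when Rrp6 is lost, and here that property is taken on trust from an array classification.

Nothing in the proposed results indicates that the classification is faulty. It is only through experiment that the problem is known, and the evidence so far is limited. About one entry in five fails to show convincing stabilisation in rrp6Δ RNA-seq, and those entries dominate the average 3′ dip. Misclassified stable transcripts are a plausible explanation, though other nucleases might degrade some of them.

The conclusion should therefore wait for a membership check, which needs no new libraries. Existing strand-specific wild-type and rrp6Δ RNA-seq, matched for strain and medium, can divide adequately covered entries into those rising roughly twofold or more and those that do not. The two groups should then be profiled separately throughout the time course. A dip concentrated in the unconfirmed group cannot be attributed to CUTs, however well it responds to depletion. If it survives in the confirmed group, filling by 15 minutes would support a direct role for Sth1 better than a change seen only at 60.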